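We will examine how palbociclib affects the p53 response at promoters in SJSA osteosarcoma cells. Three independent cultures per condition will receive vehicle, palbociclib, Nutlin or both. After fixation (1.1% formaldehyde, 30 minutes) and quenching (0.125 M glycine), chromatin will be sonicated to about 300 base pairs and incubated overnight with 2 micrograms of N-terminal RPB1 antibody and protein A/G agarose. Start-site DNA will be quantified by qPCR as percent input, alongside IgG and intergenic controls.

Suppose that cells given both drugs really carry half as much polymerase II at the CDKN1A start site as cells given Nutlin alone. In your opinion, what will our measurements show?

Let's start with what we divide by. Percent input compares recovered CDKN1A DNA with the CDKN1A DNA in that same chromatin. If palbociclib leaves us with fewer cells or fewer replicated copies, both terms change together. We then need polymerase to be captured with similar efficiency in the two arms.

Could the drug change what the antibody sees? That would matter with an antibody against the C-terminal domain, whose phosphorylation changes during transcription. Ours binds the N-terminus of RPB1, so it should recover polymerase largely regardless of that state.

Next we have the 30-minute fixation, which is on the long side and may cost some epitope access. To erase a twofold difference, though, it would have to make capture twice as efficient with both drugs as with Nutlin alone. We have the same cell line, locus, fixation and fragment size, so that loss should largely cancel.

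Background is additive, so it won't cancel in a ratio. If we suppose it is a tenth of the specific Nutlin signal, we get 0.6 divided by 1.1, or about 0.55. Nutlin-activated CDKN1A should carry abundant polymerase, making this a small correction, and our IgG and intergenic controls will show its size.

So we should see roughly half the start-site percent input with both drugs that we see with Nutlin alone, with both values well above the negative controls. That would correctly report the lower polymerase II occupancy.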